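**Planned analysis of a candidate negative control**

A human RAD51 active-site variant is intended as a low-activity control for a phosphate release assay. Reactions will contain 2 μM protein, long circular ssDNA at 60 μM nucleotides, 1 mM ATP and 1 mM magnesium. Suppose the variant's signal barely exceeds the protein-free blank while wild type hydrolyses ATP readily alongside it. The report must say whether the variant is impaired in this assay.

A ratio of 30 nucleotides per protomer deserves attention when a variant and wild type give similar rates. That much long ssDNA reduces wild-type RAD51 activity, so apparent equality can conceal a turnover defect approaching twofold. Such a result would call for comparison at 3 nucleotides per protomer.

Here the variant is close to background and wild type is plainly active. The deficit has not been hidden, and the ordinary analysis answers the question.

We will subtract the protein-free blank, convert signal to phosphate with a standard curve, and fit the linear portion of each time course. Rates will be divided by protein concentration and reported with their uncertainty across replicates. If the variant cannot be distinguished from the blank, its rate will be given as an upper limit. The conclusion will state the reaction conditions and concern hydrolysis alone.

No additional DNA series is needed. On this outcome, we will classify the variant as impaired under these conditions and adopt it as the control.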